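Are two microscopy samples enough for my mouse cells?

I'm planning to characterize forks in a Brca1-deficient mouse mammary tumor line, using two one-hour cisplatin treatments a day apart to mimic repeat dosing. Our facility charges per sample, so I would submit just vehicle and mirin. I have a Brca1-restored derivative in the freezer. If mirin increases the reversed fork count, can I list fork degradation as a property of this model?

You would need a DNA fiber assay as well, and I'd run it before buying any extra microscopy.

In a human BRCA1-null ovarian line, a single cisplatin challenge shortens tracts by roughly a third, and mirin rescues both tracts and reversed forks. Add a dose the day before and the shortening disappears, yet mirin still restores reversed forks. Your two samples couldn't distinguish those situations. That behavior comes from one line, so treat it as something to watch for in your mouse cells.

The leading explanation is that the pre-dosed cells seldom reverse their forks. Mirin conceivably nudges them away from repriming and into reversal, although it might instead prevent resection too limited to show on a fiber.

1. Run fibers with vehicle and mirin on exactly the schedule you will submit, including the first day's dose. Single-dose fibers would answer a different question. One workable mirin treatment is 50 μM for four hours, with cisplatin present for the last.
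2. Label with 20 μM IdU for 20 minutes, then 200 μM CldU during the second cisplatin hour. Measure IdU tracts on at least 150–200 two-color fibers per condition, with unchallenged cells as a length reference.
3. Ask the facility to score single-stranded gaps on the daughter arms, not counting the junction. This uses the same images. In the pre-dosed human line, mirin cuts the proportion of gapped forks to less than half.
4. If tracts are intact without mirin, thaw the restored derivative and try the same microscopy comparison, including a control without the first dose. Low reversal that climbs with mirin supports redirection. High reversal that ignores mirin is inconclusive, because pre-dosing induces little or none of the repriming enzyme PRIMPOL in proficient cells.

List degradation for this regimen if your tracts shorten and mirin protects them. If only the fork count responds, list mirin-sensitive reversal.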